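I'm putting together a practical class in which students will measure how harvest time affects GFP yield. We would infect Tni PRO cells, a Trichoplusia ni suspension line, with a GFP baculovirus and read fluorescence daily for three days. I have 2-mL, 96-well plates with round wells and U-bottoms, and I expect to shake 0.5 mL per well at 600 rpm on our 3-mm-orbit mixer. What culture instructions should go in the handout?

Write, "Shake at 1,200 rpm before and after adding virus." In these plates, slower mixing can let Hi5, another Trichoplusia ni line, collect at the bottom, as it can infected Sf9. Hi5 may also grow poorly, so I would treat your line the same way rather than risk distorted time courses.

If you need 600 rpm, first run infected Tni PRO at both speeds for 48-72 hours. Count near the surface immediately after stopping, resuspend, and recount. If the slower wells' count rises, or their growth, viability or fluorescence lags, keep 1,200 in the handout.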